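What does another replicate actually buy? I've been reading about tests of the force fields used to simulate proteins. Rerunning one protein tightens the error bars on which force field best matches experiment, but the next protein may prefer its rival. That variation never entered the calculation.

Lifespan analysis has a similar weakness. Dividing a treatment's benefit into lower starting mortality and slower aging can look decisive in one cohort and come out differently in another, probably because the two fitted parameters trade off while husbandry moves death times. Either way, replication only measures what it allows to vary.

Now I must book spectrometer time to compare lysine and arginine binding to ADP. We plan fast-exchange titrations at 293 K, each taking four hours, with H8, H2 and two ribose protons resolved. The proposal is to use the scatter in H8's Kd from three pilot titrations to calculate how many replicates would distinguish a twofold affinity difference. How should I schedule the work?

That calculation treats H8 as the simulators treat their lone protein, or the demographers their lone cohort. It omits disagreement among protons, which can reverse rankings like this one, for reasons not established. I'd risk booking days to settle H8's verdict and reserving nothing to test it.

So I'll book the pilots, followed by a pause to fit all four protons separately. Outliers with small or almost linear shifts won't stop me using a shared Kd, reported with the per-proton spread, and its scatter between titrations will set the replicate count. If large, saturating shifts conflict, I'll check pH, metal binding and referencing, and report persistent differences separately.

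Before booking the rest, I'll see whether the order withstands deleting each proton. I'll also reserve time for a second technique, because pooling hasn't been validated for amino acid–nucleotide pairs.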